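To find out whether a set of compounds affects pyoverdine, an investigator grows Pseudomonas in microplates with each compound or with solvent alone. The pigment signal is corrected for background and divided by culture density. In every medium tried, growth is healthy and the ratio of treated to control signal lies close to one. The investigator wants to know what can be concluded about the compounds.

Suppose output follows whichever is lower, the cells' capacity or the limit set by aeration. A compound can then cut capacity without changing output, provided aeration remains the tighter constraint. Wells may impose that constraint in every medium, so a ratio of one is ambiguous.

It follows that aeration must improve before inactivity is claimed. Retest each compound in flasks filled to a tenth, at roughly 180 rpm, alongside matched plates, and recompute the ratios against each vessel's own controls. A drop confined to flasks reveals vessel dependence, although oxygen remains only a plausible cause.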